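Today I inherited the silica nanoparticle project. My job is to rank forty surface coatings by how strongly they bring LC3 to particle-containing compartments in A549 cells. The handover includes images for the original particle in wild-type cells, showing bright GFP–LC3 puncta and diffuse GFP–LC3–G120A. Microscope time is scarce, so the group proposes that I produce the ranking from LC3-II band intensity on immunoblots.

LC3-II will report only the lipidated part of whatever is recruited. Our sole reason for thinking that recruitment needs lipidation is a mutant imaged in cells that still lipidate their own LC3. G120A can look diffuse in that background and form puncta once ATG5 is gone, perhaps because its competitor has disappeared. If that applies here, I could rank a strongly recruiting coating last.

So I need both reporters, separately, in ATG5-knockout and parental A549 cells first. I'll check that chloroquine produces no LC3-II in the knockout, then apply vehicle, the original particle or two hours of starvation. Only the normal reporter in parental cells should respond to starvation. Each combination gets its own vehicle subtraction, since p62 aggregates can inflate knockout counts.

If both reporters reach the compartments in knockouts, I'll rank by imaging and check saponin-resistant LC3-I as well. If neither does, although the compartments still form, LC3-II becomes a defensible proxy. The evidence for masking is narrow and may not extend to particles, so I'll wait for this pilot before choosing.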